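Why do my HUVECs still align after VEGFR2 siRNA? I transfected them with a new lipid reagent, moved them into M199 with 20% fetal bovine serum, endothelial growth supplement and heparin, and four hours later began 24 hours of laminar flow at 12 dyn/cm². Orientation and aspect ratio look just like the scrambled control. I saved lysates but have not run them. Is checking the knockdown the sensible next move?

Yes, run the blot. A successful VEGFR2 knockdown can leave alignment and elongation intact when HUVECs are sheared in EBM-2 with 2% serum. Yours were sheared in M199, where losing the receptor should impair both, so that explanation does not apply and you can keep your medium.

An unverified transfection is the first suspect. Compare total VEGFR2 with the scrambled sample, normalized to a loading control. If plenty remains, optimize the reagent and siRNA doses, confirm that depletion lasts through the flow period, and repeat the same experiment.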